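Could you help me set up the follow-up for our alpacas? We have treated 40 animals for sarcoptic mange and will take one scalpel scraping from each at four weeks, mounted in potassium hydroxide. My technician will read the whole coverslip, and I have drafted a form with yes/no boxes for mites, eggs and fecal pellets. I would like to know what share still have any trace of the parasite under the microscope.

Add two boxes before you sample. Your form has nowhere for mites chopped by the scalpel or shells opened by hatching, and these may be the only traces present.

Label one "mite fragments", for legs, pieces carrying mouthparts, and bits of body, sometimes recognisable only by spines or a bristle. Label the other "shell fragments", for joined or single halves, slivers and ragged scraps. Reserve your original boxes for mouthparts with most of the body, complete eggs, and heaped pellets.

Show your technician example images and work at 100×. Have slivers and scraps photographed and checked by someone else, and require two experienced readers for slides with only pellets.

Your answer is the number with any accepted finding divided by 40. Also give the result from the original three boxes, and the result after discounting slivers and scraps. Your draft might miss up to a third of positives, but that is a weakly supported guide from human scabies, so let these figures show your actual loss.

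Remember that remnants do not prove that mites survived treatment, and a blank slide does not prove cure.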